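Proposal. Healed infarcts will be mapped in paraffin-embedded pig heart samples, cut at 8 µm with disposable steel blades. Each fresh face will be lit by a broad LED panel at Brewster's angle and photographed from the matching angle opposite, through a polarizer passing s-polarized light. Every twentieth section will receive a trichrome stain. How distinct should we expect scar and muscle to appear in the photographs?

Review. The design collects the gloss of a cut surface and asks it to distinguish two substances. Where gloss dominates an image, the marks of the cutting tool can be more conspicuous than the substances themselves, probably because the reflection drowns out light returned from within them.

Here the blade supplies the marks, and scar and muscle are the substances. Brain in paraffin shows strong knife lines and little tissue contrast at exactly this geometry. That evidence is qualitative and does not cover heart, so faint scar borders are my suspicion only. If they are faint, however, you could underestimate the scar or wrongly decide that it is invisible without staining.

I recommend a trial on one face containing both tissues. Photograph it as proposed, then lift the panel by a few degrees and tilt it down toward the block, without disturbing the camera or polarizer. Repeat at several heights. If heart behaves like brain, the anatomy should emerge with a small offset, and buried tissue should intrude with a larger one. Keep the best contrast short of that intrusion and tolerate the remaining lines. Do not predict which tissue will be brighter, because in brain the order can reverse with this adjustment. Fix the panel, and identify the scar from the matching trichrome section.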